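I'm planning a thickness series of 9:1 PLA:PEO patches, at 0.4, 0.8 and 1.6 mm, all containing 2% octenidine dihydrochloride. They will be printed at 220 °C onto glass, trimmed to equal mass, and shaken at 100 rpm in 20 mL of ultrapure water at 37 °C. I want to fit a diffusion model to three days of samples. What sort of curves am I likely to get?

Your model assumes that whatever reaches the surface dissolves at once, and your grounds for that come from the compound as it was before fabrication. A substance can emerge from high temperatures with quite different solubility. If it can scarcely enter the surrounding liquid, the curve stops reporting transport through the solid.

With a hot nozzle upstream and pure water downstream, I would expect all three curves to stay near the baseline, at around 1% or less. A fit might still return a diffusion coefficient, but it would be far too small, and you would take the blend for a tight barrier.

The reason is that octenidine dihydrochloride, although still active after processing near 220 °C, can be left poorly soluble in water. Escape of HCl has been suggested but not measured. Sink conditions, meaning ample spare dissolving capacity, must therefore be established with heated drug.

Switch your main series to 2 wt% Tween 20, in which this blend can approach complete release within three days, though the timing for your thicknesses needs measuring. Give some powder the same heating as the patches, find its solubility in that medium at 37 °C, and make the volume at least 3 × load / solubility. Sample at 1, 2, 4, 8, 24, 48 and 72 hours, replacing and correcting for each withdrawal. Keep a water series, and report the fitted coefficient as applying in Tween, which may also wet the polymer.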